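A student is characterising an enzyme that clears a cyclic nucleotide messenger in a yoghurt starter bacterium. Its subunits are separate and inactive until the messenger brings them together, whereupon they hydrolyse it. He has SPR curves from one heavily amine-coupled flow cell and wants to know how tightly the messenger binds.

An SPR signal falls whether ligand leaves intact or in pieces.

**How could that distort his KD?** Packed subunits can assemble and hydrolyse the messenger, inflating the fitted off-rate and KD, possibly by over tenfold.

**What should he change?** He should immobilise progressively less enzyme until the fitted KD levels off, and report that level.

**How can he test the explanation?** He should run a non-cleavable analogue on every surface, expecting that same low KD throughout. This matters because the effect has been inferred for only one protein.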